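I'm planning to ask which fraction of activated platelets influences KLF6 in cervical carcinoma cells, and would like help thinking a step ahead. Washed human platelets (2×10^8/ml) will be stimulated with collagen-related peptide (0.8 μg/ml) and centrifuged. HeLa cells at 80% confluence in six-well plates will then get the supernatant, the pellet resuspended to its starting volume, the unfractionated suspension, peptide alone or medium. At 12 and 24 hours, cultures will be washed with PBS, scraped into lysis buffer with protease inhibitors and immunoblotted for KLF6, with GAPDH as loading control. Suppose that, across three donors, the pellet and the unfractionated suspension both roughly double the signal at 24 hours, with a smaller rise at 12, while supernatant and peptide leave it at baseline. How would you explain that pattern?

My first thought is about what else ends up in the lysate. Activated platelets stick to tumour cells and plastic, so PBS won't remove them all, and the two positive conditions are exactly those containing platelets. Could I be blotting platelet KLF6? At roughly 2 pg of protein each, a millilitre of suspension brings about 400 µg, comparable to the few hundred micrograms in a well of HeLa. Even 10% retention would add appreciable protein.

But to double the band, those platelets would have to supply as much KLF6 as all the HeLa cells. KLF6 is a short-lived nuclear transcription factor, and platelets have no nucleus and little capacity for protein synthesis, so I'd expect traces at most. I'd also expect passive carryover to be largely established by 12 hours, whereas this signal keeps rising. That explanation seems unlikely.

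Platelets do contain plenty of GAPDH, so I'd worry a little more about the loading control. However, extra GAPDH would lower the normalised KLF6 signal. It could make me underestimate an induction, but it wouldn't create one.

I would therefore read the pattern as KLF6 rising in HeLa cells in response to something that stays with the activated platelets. The pellet reproduces the effect of the whole suspension, while the released material at this dose, and the peptide itself, are insufficient. Contact through platelet surface proteins is the leading explanation, although platelet-bound or continuously released mediators, such as locally activated TGF-β, would also fit. Next I'd compare direct contact with platelets held behind a 0.4 µm insert, then try TGF-β receptor inhibition and adhesion blockade. A platelet-only lane and a nuclear loading control such as lamin B1 would cheaply confirm the source and refine the fold change.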